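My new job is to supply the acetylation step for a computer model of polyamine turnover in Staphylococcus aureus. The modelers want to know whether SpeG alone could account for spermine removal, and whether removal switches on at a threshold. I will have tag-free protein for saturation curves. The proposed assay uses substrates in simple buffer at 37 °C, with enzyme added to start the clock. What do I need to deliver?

Both predictions would inherit my assay conditions. The proposed setup gives weak activity and a sigmoidal spermine curve, which the model would turn into slow removal with a threshold. Yet the same enzyme gives a hyperbolic curve and over a thousandfold greater apparent efficiency when polyamine pre-incubation is combined with detergent, a lower temperature, much less protein and more acetyl-CoA.

Because the decisive change has not been identified, I need the whole package. I will store enzyme with 4 mM spermine, include 0.01% Triton X-100 in its buffer, and dilute to about 1 nM final monomer. Acetyl-CoA goes in last at 1 mM final, for five minutes at 22 °C. After checking linearity with time, I will compare Hill and Michaelis–Menten fits. An aliquot kept free of spermine and assayed identically will show what pre-incubation itself does.

It is also unknown which protocol represents the enzyme inside cells. I will deliver the combined-protocol constants with conditions and addition order, and tell the modelers not to infer a threshold or a missing enzyme from the proposed assay.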